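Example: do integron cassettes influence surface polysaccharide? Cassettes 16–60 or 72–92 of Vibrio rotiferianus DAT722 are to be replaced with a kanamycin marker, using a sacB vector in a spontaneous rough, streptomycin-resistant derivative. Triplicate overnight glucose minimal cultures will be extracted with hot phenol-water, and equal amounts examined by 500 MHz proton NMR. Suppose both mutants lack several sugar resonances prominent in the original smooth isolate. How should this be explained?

Let's follow the sugar from the cell that makes it. Our lineage runs from the smooth isolate to a spontaneous rough, streptomycin-resistant derivative, and only then to the two deletions. Rough colonies commonly reflect altered or missing O-antigen or capsule, so the polysaccharide may have disappeared before we touched a cassette. That could easily remove whole resonances. Both mutants inherit this background, so their agreement gives us no independent confirmation. Indeed, the same loss from two non-overlapping deletions is most simply explained by their shared parent.

Next we harvest and extract. Polymer that is no longer anchored can stay in the medium, and rough lipopolysaccharide, being more hydrophobic, can remain in the phenol or at the interface while smooth material enters the water. This could enlarge the difference, but it would again trace back to roughness. Finally, we load equal amounts into the NMR tubes, which cannot restore anything that was never made or was left behind. The spectrum tells us what reached the tube, without telling us when in the lineage it changed.

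Our likeliest explanation is therefore that the missing resonances reflect the pre-existing rough background, and we cannot assign them to cassettes 16–60 or 72–92. We need to grow and extract the undeleted rough, streptomycin-resistant parent alongside the mutants, and we should expect it to lack those signals too. Only differences from that parent would suggest a cassette effect, which we would confirm with a marker-only control and by restoring the deleted region.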